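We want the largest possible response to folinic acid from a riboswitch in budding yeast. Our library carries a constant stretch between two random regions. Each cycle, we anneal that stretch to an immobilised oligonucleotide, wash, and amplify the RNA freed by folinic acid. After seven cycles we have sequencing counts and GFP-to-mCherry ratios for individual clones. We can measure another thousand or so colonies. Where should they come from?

Consider two hypothetical RNAs that are released and amplified equally well. A leaves its constant stretch exposed. B regulates better but folds that stretch inward, so it anneals only h times as often. After r cycles, B's abundance relative to A has been multiplied by h^r. If h is 0.2, seven cycles reduce it nearly 100,000-fold. Another thousand colonies from this capture selection are unlikely to include B.

To remove h, select a separate portion of the unselected library on folinic acid resin for about ten rounds, eluting with roughly 500 µM free ligand. B now competes on binding. So do many RNAs that cannot switch, which means the typical clone will show no regulation.

The useful statistic is therefore the highest reproducible value of (GFP/mCherry without ligand)/(GFP/mCherry with ligand). Solving 1 − (1 − f)^n = 0.95 gives n ≈ 3/f, so a thousand colonies cover hit frequencies down to about 0.3%. Take them from late column rounds, however flat those look.

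Real examples of B are too few to predict whether ours exists. We can check by retransforming outliers and measuring their annealing alongside the leading capture clone.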